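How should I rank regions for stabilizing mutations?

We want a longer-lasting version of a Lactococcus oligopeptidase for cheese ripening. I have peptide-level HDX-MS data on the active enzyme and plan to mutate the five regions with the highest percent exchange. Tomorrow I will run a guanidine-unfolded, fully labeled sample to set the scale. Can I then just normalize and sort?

Best answer: Your scale comes from whichever peptides survive hours in denaturant. Even an oligopeptidase may cleave itself in 6 M guanidine, so regions containing its preferred residues could silently drop off your shortlist. Run two tubes tomorrow, one verifiably inhibited before unfolding and one uninhibited. Rank by sample shift divided by control shift, using the inhibited values wherever cleavage occurs. Covalent inhibitors can obscure the catalytic peptide, so seek that in the uninhibited tube. This rests on limited evidence, but target-containing peptides rescued by inhibitor would show that your enzyme is affected.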